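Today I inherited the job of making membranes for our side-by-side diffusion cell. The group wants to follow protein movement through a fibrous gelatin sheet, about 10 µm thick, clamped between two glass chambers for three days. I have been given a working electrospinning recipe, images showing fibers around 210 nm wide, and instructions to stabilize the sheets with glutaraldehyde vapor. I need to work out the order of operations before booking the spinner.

First I must spin a thick mat of polyvinylpyrrolidone (PVP), about 175 µm, and collect the gelatin on that. My instinct was to tape bare gelatin to a frame, but the chamber's humidity could still weld its fibers together. Dropping to 15% glutaraldehyde would leave me a day of stability at best.

So both layers go into a closed jar in the hood, over 25% solution, for 90 minutes at room temperature. Won't the softened PVP swallow the gelatin? It does slump into a film, yet the gelatin should stay fibrous at its original width, seemingly because the PVP soaks up water. That explanation is unproven, so I will treat a bare piece too, and measure about 100 fibers from each before and after.

The film also gives me something to hold. I will clamp it between the chambers dry and flat, since it is brittle, and only then dissolve it with buffer. Four hours in 2 M glycine and two buffered saline washes will deal with aldehyde that could bind our protein.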